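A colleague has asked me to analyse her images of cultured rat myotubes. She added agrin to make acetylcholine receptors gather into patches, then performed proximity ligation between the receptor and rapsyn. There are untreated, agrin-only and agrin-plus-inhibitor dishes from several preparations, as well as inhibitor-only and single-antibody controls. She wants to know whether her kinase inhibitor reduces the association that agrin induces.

My first instinct is to tally spots, but agrin packs proteins together, and that makes me cautious. With STIM1 and Orai1, clustering can yield bigger ligation spots without yielding more of them. Even for that pair, labs get mixed results for reasons nobody has tested, so I cannot assume either outcome in muscle.

The untreated and agrin-only dishes will have to settle it. I will compare count, area and intensity there, and write down the most repeatable indicator of stimulation before opening any inhibitor files.

I need her to confirm matched amplification and unsaturated imaging. Then I can trace myotubes independently of the spots, subtract background and threshold each preparation uniformly using its single-antibody controls. In Analyze Particles, I will reject tiny noise but keep large, irregular objects whole. Dividing positive area by spot number gives each myotube's mean spot size.

After that, I will compare the agrin response with and without inhibitor across preparations. I should also vary the threshold a little and check that intensity supports any area change.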